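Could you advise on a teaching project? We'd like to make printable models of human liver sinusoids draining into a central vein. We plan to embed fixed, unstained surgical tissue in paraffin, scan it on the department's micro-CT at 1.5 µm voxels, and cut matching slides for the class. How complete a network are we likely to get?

Your voxels sound small enough, but consider what the channels will contain. When a cavity is packed with material nearly as dense as its walls, the boundary gives little signal, however finely you sample it. That is probably why liver in wax can look almost featureless on laboratory scanners. Your software could merge sinusoids with the surrounding cell plates, and students would handle a model with false dead ends.

Some laboratories do get cellular detail in paraffin and others don't, so test your own instrument. Give a narrow core a long scan, apply drift correction and phase retrieval, and compare the slices with stained sections from that core.

If you can't follow the sinusoids, put air in them. Take formaldehyde-fixed tissue acidified with acetic acid, wash in PBS and then ultrapure water, dehydrate in ethanol, snap-freeze and lyophilise. Scanned dry and unstained, it should show sinusoids and central veins, though the evidence is limited. You can embed it afterwards for H&E or immunostaining. The architecture largely holds, but lengths can drop to two-thirds, so measure each piece before and after drying and label the models' scale accordingly.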